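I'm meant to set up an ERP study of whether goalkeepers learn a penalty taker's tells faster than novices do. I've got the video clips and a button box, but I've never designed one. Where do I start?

Start with a behavioural pilot, because the ERPs will only be interpretable if people can learn the tell gradually from your clips.

1. Choose takers with a known tell that predicts direction on about 80% of kicks. Cut clips at or just before ball contact, and use many different ones so people can't memorise them. Include a taker with no added or identifiable tell as a control.
2. Build the trial in PsychoPy or similar. Show fixation for 800 to 1,200 ms, play the clip, collect a left or right prediction, wait about 800 ms, then show a static outcome for one second. This gives you a sharp ERP onset separated from the button press.
3. Pilot on six to eight novices, aiming for accuracy that rises from chance to about 70%. Start with eight blocks of 40 trials, and finish with unseen clips to test transfer.
4. Record 32 channels at 500 Hz, with mastoids and eye channels. Send triggers for clip, response and outcome, and verify timing with a photodiode.
5. Preregister one main ERP measure. I'd use the feedback-related negativity at FCz, around 250 to 350 ms after the outcome, with the P3 at Pz as secondary. Aim for 30 clean trials per condition in each half of the session.
6. Test learning with a mixed logistic model of predictions that follow the tell, with random effects for participant and clip. The group by trial interaction is your test, since keepers may start better without learning faster.

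Recruitment will probably be your limit. About 26 per group gives 80% power only for a large difference (d = 0.8), so contact clubs now. If keepers are scarce, make behaviour the primary outcome. Outfield players make better controls if you want to isolate goalkeeping from general football experience.

Ask everyone afterwards what they noticed, and analyse two complete EEG pilots before booking the keepers, as you can't reuse someone who knows the tell.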